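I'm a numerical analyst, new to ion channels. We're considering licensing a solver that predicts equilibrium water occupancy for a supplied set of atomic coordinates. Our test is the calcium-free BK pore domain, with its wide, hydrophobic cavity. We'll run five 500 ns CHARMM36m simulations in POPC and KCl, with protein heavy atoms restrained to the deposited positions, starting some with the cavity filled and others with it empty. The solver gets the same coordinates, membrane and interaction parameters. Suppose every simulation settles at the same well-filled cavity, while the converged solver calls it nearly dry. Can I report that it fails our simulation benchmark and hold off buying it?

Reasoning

What matters is whether both methods are answering the same question. A hydrophobic cavity can sit close to the boundary between wet and dry, where small movements of its walls tip the balance. Restraining BK could therefore keep it wet when a flexible protein would narrow and dry. That would matter for a claim about the real channel, but the solver is meant to predict occupancy at supplied coordinates, so your restraints are what make the comparison fair.

Could the simulations simply be stuck? Wetting and drying can be slow, and five filled starts would prove little. In your scenario, however, the empty cavities fill and the filled ones stay filled. Agreement from both directions over 500 ns is good evidence that the wet state is favoured.

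Lipids are another possible difference, since their tails can move into BK's side openings during a simulation. But that would displace water and make the simulations drier, the opposite of your discrepancy, and you are supplying the same membrane. The water model also has imperfect surface tension, and ions can favour hydration. With matched interaction parameters, though, reproducing that solvent's behaviour is part of the job you would be buying the solver to do. Finally, slightly different cavity boundaries could shift the count by a few waters, but would hardly turn a wide, full cavity into a nearly empty one.

So yes, I would be fairly confident in reporting that it fails your benchmark and holding off on the purchase. State the result as a failure to reproduce CHARMM36m water occupancy for this restrained structure under your conditions, which holds whether or not the real calcium-free channel is dry.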